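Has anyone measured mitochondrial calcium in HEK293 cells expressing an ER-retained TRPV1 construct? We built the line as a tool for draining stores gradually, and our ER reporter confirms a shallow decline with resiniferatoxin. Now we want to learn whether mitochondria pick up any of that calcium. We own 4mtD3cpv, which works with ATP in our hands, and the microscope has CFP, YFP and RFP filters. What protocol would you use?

Put mito-R-GECO1 in the cells and use your RFP filters. Gradual drainage may lift matrix Ca²⁺ only slightly above its resting value near 0.1 µM. R-GECO1 has a wide dynamic range and a reported Kd around 0.14 µM. With a Kd near 0.6 µM, 4mtD3cpv can stay flat through a leak while still showing the much larger ATP response.

Two days after transfection, move the cells into Ca²⁺-free buffer containing 1 mM EGTA and take an image every 5 seconds. Collect a baseline, give resiniferatoxin for several minutes, and close with 1 µM ionomycin. Let your ER reporter set the dose, which could be as high as 10 µM. Skip any agonist preincubation, since matrix Ca²⁺ can be below its starting level after 30 minutes. Plot background-corrected ΔF/F₀ per cell beside vehicle.

The dose and timing may not carry over from cardiac cells, where the evidence is itself sparse. Verify them in your line, include parental cells, and check pH, because an alkaline matrix also brightens this probe.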